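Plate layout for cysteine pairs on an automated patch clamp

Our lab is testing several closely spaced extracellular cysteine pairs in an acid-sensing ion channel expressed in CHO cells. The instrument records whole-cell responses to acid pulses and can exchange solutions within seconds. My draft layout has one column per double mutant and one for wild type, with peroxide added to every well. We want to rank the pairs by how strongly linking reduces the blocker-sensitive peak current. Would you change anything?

I would add wells for every single mutant and a separate copper arm. Otherwise your top hit could simply contain the most peroxide-sensitive cysteine. One unpaired thiol can mediate strong inhibition that DTT cannot undo, and a wild-type column will not account for it.

Program the copper wells for 1 µM copper sulfate for about 40 seconds, a wash, and one minute of 10 mM DTT. This can link a pair while leaving its controls intact. Program the other wells for three minutes of 0.045% peroxide, one of wash and two of DTT. Flag any single with a DTT-resistant loss exceeding wild type's. Include DTT-only wells to catch pairs that are already bonded.

With R as the after-to-before current ratio, score whole-cell inhibition as 1 − R_double / R_expected, where R_expected = R_single1 × R_single2 / R_wildtype. The correction is approximate, so favor the reagent with the least affected controls, and require that the double's change survive washing and reverse with DTT.

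The copper timing and dose come from one ENaC pair. Pilot them on your wild type, then recheck each site.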